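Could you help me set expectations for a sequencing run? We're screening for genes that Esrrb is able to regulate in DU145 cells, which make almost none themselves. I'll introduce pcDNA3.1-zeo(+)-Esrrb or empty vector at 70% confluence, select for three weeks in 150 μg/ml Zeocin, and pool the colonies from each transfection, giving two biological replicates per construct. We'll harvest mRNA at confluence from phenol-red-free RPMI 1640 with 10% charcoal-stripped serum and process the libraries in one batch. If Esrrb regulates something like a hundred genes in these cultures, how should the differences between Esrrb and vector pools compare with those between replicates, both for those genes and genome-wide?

Pooling colonies averages out integration effects, and shared selection, medium and library preparation should keep replicates close. The plasmid may well drive Esrrb above natural levels. That would matter if you were defining its targets in normal tissue, but you are asking what it is able to regulate, so responses to abundant Esrrb count.

A hundred genes is roughly 1% or less of those expressed, too few to move overall correlation much. For those genes, expect Esrrb-versus-vector differences to clearly exceed replicate differences, with both Esrrb pools shifting the same way. Genome-wide, all four samples should look very similar, with differences between constructs about equal to, or only slightly above, those between replicates.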